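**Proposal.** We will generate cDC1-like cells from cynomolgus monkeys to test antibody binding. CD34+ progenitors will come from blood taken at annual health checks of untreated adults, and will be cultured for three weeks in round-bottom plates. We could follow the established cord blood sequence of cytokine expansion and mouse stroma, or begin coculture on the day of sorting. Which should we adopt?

**Review.** The first option is established only for other starting cells. A change of source can change what progenitors require, so its reputation offers little assurance.

Health-check blood is non-mobilized. Human progenitors of that kind can fail to expand feeder-free and remain sparse on OP9. Monkey cells might too, wasting samples that come once a year.

I favour immediate coculture, but specify the feeders: irradiated bone marrow mesenchymal stromal cells and OP9-hDLL1, three to one, totalling 3,000 per 1,000 progenitors. For human cells, this can deliver roughly 100-fold expansion and ten times the live yield of OP9/OP9-hDLL1, with cDC1-like cells better represented, probably because growth is better supported. Groups report differing results, and the extension to monkeys is conjecture. Budget for a split-sample pilot against the cord blood sequence, scoring cDC1-like cells per input progenitor.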